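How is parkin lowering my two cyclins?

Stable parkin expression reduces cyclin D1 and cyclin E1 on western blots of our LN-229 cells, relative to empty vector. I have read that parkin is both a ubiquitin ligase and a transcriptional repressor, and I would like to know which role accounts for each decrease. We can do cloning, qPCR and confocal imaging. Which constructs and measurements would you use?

Best answer: The standard move is to mutate catalytic C431 and call any recovered protein a degradation substrate. Unfortunately, C431S can lose transcriptional repression as well, and you cannot assume C431A is safer. A decrease caused entirely by repression could therefore be credited to the ligase. Leave the active site alone and change where parkin sits.

1. Add a nuclear export signal (NES) to the N-terminus of wild-type parkin. Run this line beside empty vector (EV) and wild type (WT).

2. Use imaging and fractionation to calculate nuclear/(nuclear + cytoplasmic) parkin signal. It should fall, though some nuclear signal will remain.

3. Blot for parkin. The fusion may be much scarcer than WT and look inactive for that reason, so titrate WT down to match. If either cyclin still falls, that helps show the fusion works.

4. From normalized bands, calculate R = (EV − NES)/(EV − WT) for each cyclin. Values near zero support repression. Intermediate values suggest mixed mechanisms or incomplete export. Values around one or higher mean a cytoplasmic mechanism, probably degradation, suffices. R is not the fraction due to degradation, because export can concentrate the ligase near its substrate.

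5. Run qPCR on all three lines. The separation has worked if the fusion loses the mRNA repression seen with WT. If only WT lowers a transcript but both constructs lower its protein, suspect dual control.

6. Back up repression with promoter occupancy and a reporter lacking the binding site. Back up degradation with co-immunoprecipitation, followed by ubiquitination or half-life measurements.

Export cannot distinguish the activities if degradation happens inside the nucleus, and a tag can itself alter ligase activity. The evidence for this approach is narrow, so treat the last two steps as its validation in your cells.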